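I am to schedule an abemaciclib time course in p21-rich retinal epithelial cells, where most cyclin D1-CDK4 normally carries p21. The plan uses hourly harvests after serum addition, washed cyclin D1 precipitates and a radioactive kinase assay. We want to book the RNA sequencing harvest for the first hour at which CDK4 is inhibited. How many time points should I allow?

The whole timetable hangs on an isolated enzyme remembering its treatment. It may not, because reversible inhibitors come off during isolation, and treated cells may yield a different blend of complexes. I could keep extending the series, waiting for a fall in cyclin-associated activity, long after the cells had responded.

Palbociclib sets a precedent in colon carcinoma cells. While cellular pRb phosphorylation is suppressed, cyclin D1 precipitates remain T172-phosphorylated and active, and the decline appears in p21 precipitates. Probably the working complexes no longer contain p21.

I only suspect this with my drug and cells. I will define G1 by DNA labelling, sample hourly within it, and book sequencing for when whole-lysate phospho-pRb over total pRb drops below vehicle. At that hour I will compare cyclin D1 and p21 pull-downs from one lysate, to learn whether they part company here too.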